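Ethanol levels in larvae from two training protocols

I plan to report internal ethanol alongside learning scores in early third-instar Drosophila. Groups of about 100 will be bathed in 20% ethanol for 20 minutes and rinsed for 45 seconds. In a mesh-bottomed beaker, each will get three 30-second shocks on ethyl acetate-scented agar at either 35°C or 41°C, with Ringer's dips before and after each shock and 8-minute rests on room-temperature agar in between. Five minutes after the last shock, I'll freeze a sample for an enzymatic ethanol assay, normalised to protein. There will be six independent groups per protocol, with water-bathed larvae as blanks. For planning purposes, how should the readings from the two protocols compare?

Your larvae will lose ethanol from the rinse onwards, through metabolism, excretion and diffusion into the dips and agar. Both protocols share those routes for about 22 minutes before freezing, and differ only by 6°C for 90 seconds.

Ethanol is volatile, so the hotter shocks could drive more off. However, it is dissolved in body water behind a cuticle, and these small animals cool within seconds in Ringer's. Even if loss ran twice as fast at 41°C as at 35°C, that would add only a minute or two of ordinary clearance. Assuming a rough half-life of 15 to 30 minutes, readings would fall by about 3 to 9%, and doubling is generous. A substantial gap would need several-fold faster loss or lasting cuticle damage, both unlikely with such brief shocks.

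Esterases could also turn absorbed ethyl acetate into ethanol, but odour-level exposure should add little, and it is nearly the same in both protocols. Putting your water-bathed blanks through the same training accounts for it.

Plan on essentially the same reading from both protocols, with any slight deficit at 41°C probably lost in the scatter between groups. Both should be below the level just after rinsing, so report them as end-of-training concentrations.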